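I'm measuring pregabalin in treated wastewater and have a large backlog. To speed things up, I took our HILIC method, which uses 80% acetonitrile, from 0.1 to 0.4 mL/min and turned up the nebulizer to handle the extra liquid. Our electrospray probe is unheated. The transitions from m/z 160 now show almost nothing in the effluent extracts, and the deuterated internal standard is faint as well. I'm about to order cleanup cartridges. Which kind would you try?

Blaming the matrix now could cost you weeks of needless cleanup, and reporting nondetects could miss drug that is really there. Both of your changes can favor [M+ACN+H]⁺ in an unheated spray. Quadrupling LC flow can cut the ratio of protonated ion to adduct by something like tenfold, and extra nebulizing gas can erase the protonated ion while increasing the overall signal. Your pregabalin may be arriving at m/z 201, where you aren't looking.

First, inject a clean standard onto the column with the fast method and collect full scans. Don't bypass the column, since that can make m/z 160 look healthier than it is. Repeat at lower nebulizer settings and pump flows, writing down the absolute intensities at 160 and 201. If one grows as the other shrinks, signal is moving between species.

Next, try your strongest permitted drying gas and desolvation line temperature. These may help without restoring 160. If 201 remains the larger ion, build the assay on it. Staying with 160 would mean turning both flows back down, and adding much more water would sacrifice retention.

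Then collect a product spectrum of 201 and pick two fragments that come from breaking pregabalin itself. Mere loss of acetonitrile is a poor filter for something as dirty as wastewater. Move the internal standard's precursor up by 41 as well, and quantify by area ratio so that fluctuations in adduct yield largely cancel. Hold the source settings constant from then on.

Finally, under conditions where both precursors respond, check that they give matching slopes, matrix factors and effluent concentrations. Calibrate down to your reporting limit, where replicate spikes should be within ±20% of nominal with a CV of 20% or less.

I'm extrapolating from narrow evidence on another amine. If your scans show little adduct, keep 160 and investigate suppression after all.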